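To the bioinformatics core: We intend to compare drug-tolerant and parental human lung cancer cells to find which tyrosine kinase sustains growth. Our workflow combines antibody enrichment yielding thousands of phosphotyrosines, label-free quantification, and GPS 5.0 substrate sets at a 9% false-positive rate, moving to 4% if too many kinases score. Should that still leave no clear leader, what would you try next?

Reply: Sparse phosphotyrosine detection is what most people would blame, but thousands of sites should be ample.

Your fallback assumes that demanding better scores will pull the candidates apart. It can push them together if the evidence that scores best is also the evidence that they all claim.

For GPS 5.0 tyrosine kinases, stricter cutoffs do increase overlap, including between remote branches of the family tree. Intensively studied sites may dominate the top scores, although this is only a proposed cause. Moving to 4% could therefore bury a real driver among kinases with similar lists, and persuade you that no single driver exists.

We would go in the other direction and try 15%. Send us the unfiltered scores, and we will compare all three cutoffs for site coverage and for the number of kinases with a partner at a Jaccard index, or shared fraction, of roughly 0.5 or higher. We will also examine whether frequently listed sites draw more assignments at 4%. Please don't require agreement with a second predictor, as the tools agree poorly. We will rerun your comparison where overlap is lowest and coverage acceptable, grouping any kinases that remain inseparable.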